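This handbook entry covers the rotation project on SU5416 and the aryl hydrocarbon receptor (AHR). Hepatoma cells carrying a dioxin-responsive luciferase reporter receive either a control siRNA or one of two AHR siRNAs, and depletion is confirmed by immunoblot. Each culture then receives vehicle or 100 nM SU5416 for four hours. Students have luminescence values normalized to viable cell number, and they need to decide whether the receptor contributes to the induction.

A receptor-dependent signal should shrink when the receptor is sufficiently disabled. CH223191 may not achieve that against SU5416, even at a hundredfold excess, so it needs calibration for each agonist. Reports vary, so check it against TCDD before using it. This project depletes AHR directly, and the ordinary comparison applies.

1. Subtract each culture's own vehicle reading, because knockdown can shift the baseline.
2. Divide knockdown induction by control induction to obtain the fraction remaining.
3. Conclude that AHR contributes if both siRNAs reproducibly reduce induction, since agreement makes off-target effects unlikely.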